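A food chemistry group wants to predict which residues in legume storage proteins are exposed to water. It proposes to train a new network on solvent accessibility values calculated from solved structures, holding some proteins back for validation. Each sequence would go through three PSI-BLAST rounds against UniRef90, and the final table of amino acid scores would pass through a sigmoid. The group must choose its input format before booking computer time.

Keeping only the final table, or profile, discards inputs worth testing. SecNet, which predicts eight-state secondary structure, loses just under two percentage points when round 3 replaces rounds 1 and 2 combined. A sigmoid costs it about half a point. Results are mixed across laboratories, and the benefit for solvent accessibility is unsettled. If the same holds here, the proposed search would spend more time to produce a weaker predictor.

Run three rounds on a subset and save each profile. Build inputs from round 1, from round 3, and from rounds 1 and 2 concatenated into 40 log-odds columns. Train on each in both raw and sigmoid form, with several seeds. Compare errors on identical validation proteins, and bootstrap the paired differences by protein to measure noise. Expand the subset if the comparison is too coarse to reveal a useful gain.

Switch to early rounds or raw scores wherever they clearly help. Retain the proposed recipe if it wins, and take the less expensive option in a tie.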